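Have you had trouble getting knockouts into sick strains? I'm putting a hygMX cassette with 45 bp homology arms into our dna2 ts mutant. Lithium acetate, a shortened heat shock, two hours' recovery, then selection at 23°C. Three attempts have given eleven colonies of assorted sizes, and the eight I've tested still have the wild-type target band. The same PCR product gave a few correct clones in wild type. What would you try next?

I'd cross one of your correct wild-type knockouts to the dna2 strain, provided the backgrounds match. Sporulate, dissect about 20 tetrads and germinate at 23°C. That bypasses transformation and shows whether the double is viable.

There are three likely explanations, in this order:

- Targeting is too inefficient. A few correct clones in wild type can easily become none in a sick strain. Amplify the cassette from a correct clone's genomic DNA with 300 to 500 bp flanks, and use 1 to 5 µg on about 10^8 log-phase cells. Recover in YPD for four to six hours or overnight at 23°C, since two hours is short for expressing resistance. Select on 200 to 300 µg/ml hygromycin and wait five to seven days.
- The cassette is going elsewhere. If the strain already carries kanMX or natMX, the shared TEF promoter and terminator offer far more homology than your arms, so check whether the colonies have lost that marker. Longer flanks help here too.
- The double is very sick or dead, which is plausible with dna2 and a replication or repair gene. Correct integrants may then survive only by keeping a second copy of the target.

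To tell these apart, restreak all eleven on hygromycin and run both junction PCRs, including the three untested colonies. Those that fail to regrow are background. Resistant ones without junctions have the cassette elsewhere, while correct junctions plus a wild-type band suggest a duplication, a diploid or a mixed colony. In the next round, include a no-DNA control and pick the small, late colonies, as they may be the real ones.

If the tetrads consistently lack doubles, put DNA2 on a URA3 CEN plasmid into the diploid, dissect again and test the covered doubles on 5-FOA at 23°C. Failure to grow, when the dna2 single does, is good evidence of synthetic lethality.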